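Imaging fluorescent cargo in yeast is meant to reveal whether a mutant can deliver proteins to its peroxisomes. I read that the carrier, Pex7, is so plentiful that delivery can look normal despite faulty transport. The fault appears when the carrier is cut to a level that wild type still tolerates.

Detergent extraction is supposed to show how firmly a protein associates with membrane rafts. In the cold, though, even loosely held protein stays put, and at body temperature even firmly held protein dissolves. Differences can emerge near 20°C.

Both tests discriminate best where the normal system has little to spare.

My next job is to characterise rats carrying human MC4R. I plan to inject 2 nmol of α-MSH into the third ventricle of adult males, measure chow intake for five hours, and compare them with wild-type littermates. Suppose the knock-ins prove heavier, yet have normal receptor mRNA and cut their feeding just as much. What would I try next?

I would have tested only one generous condition, under which impaired and healthy systems can both deliver their maximum. Surplus peptide would be my surplus Pex7, or my cold extraction, and I might wrongly clear the receptor. Unlike the yeast workers, I should ration the stimulus and leave expression alone.

In mice, human MC4R's reduced sensitivity to α-MSH is visible around 40 pmol and concealed around 200 pmol. For rats that is only a suspicion, and the amounts may differ.

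I'll therefore titrate wild-type littermates in threefold steps to find the smallest reliable dose. Both genotypes will then get vehicle, that dose and five times as much α-MSH. I'll test the genotype-by-dose interaction, looking for a gap that the higher dose closes.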